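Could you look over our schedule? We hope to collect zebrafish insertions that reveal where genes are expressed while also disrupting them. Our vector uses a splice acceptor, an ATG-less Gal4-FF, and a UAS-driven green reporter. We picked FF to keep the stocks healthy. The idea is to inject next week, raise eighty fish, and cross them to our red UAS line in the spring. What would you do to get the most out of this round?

Delay the large injection session long enough to make a Gal4-VP16 version, and plan on using it. Your activator depends on a trapped protein for its translation, so it will often be scarce and will carry a fusion partner. That is the likely reason FF can leave a screen of your size without a single line. As for stock health, even bright VP16 trap lines have shown no obvious defects.

1. Set up four groups: each plasmid at about 25 pg, either alone or with 25 pg of transposase mRNA. The case against FF comes from just one backbone, and this tests it in yours.
2. Examine all groups at three days with one set of microscope settings. Plasmid alone should give no glow. A good vector with transposase lights some cells in almost every embryo.
3. Abandon or redesign FF if it is the dimmer one. Do not count on extra fish to make up the difference.
4. Rear the top 20–30% of VP16 embryos by brightness, expecting around one line per seven founders.
5. In spring, keep offspring showing both green and red, since green alone indicates an enhancer trap.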